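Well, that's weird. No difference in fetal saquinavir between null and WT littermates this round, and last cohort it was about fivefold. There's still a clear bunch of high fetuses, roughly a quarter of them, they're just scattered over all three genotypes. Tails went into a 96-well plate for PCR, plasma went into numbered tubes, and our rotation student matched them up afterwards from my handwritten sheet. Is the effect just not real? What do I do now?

The effect is probably real, and the genotypes have been mismatched to the plasma. A quarter running high is just what a heterozygous cross predicts for nulls.

Go through the sheet with your student, looking for rows read as columns, a plate rotated 180 degrees or a skipped well. Then re-genotype, blind and with known controls, from anything carrying the plasma tube's number, ideally the blood pellet. Repeating PCR from the same plate only catches miscalls. Don't relabel because a rearrangement fits, as that needs independent confirmation.

If identities hold, check the LC-MS/MS run order and whether high values track dam or collection time. If they can't be recovered, repeat a few litters with one preprinted ID per fetus on its tail, plasma and spare tissue.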